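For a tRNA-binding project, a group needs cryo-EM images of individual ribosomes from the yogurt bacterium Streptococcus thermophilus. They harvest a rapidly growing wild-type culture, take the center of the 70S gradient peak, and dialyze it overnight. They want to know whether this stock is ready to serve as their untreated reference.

Long-form hibernation promoting factor (HPF) is a dimer with two ribosome-binding domains. With only one engaged, its ribosome sediments at 70S, alongside vacant ribosomes. The collected fraction can thus hold both ingredients of a 100S particle, and a clean peak cannot guarantee monomers later.

This route is inferred from another species, so screen the dialyzed stock. Count pairs with consistent 30S–30S contacts (D) and singles (M), and calculate the grid's paired fraction as 2D/(2D+M). If the reference must contain no dimers, use a strain lacking HPF or its dimerization domain.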